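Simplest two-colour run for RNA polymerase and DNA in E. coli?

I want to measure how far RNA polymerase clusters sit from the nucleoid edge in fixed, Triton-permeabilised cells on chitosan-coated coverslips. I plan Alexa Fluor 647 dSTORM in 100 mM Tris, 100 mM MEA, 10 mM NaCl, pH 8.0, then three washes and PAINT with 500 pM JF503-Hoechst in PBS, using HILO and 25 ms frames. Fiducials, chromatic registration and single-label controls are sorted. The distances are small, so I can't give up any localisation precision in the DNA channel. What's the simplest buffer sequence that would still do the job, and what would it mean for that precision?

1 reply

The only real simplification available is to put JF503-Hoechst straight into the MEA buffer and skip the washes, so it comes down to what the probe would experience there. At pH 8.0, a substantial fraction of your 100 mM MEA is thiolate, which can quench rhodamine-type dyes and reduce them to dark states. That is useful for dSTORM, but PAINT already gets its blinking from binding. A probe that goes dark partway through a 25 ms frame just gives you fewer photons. But is that what JF503-Hoechst does in this recipe? General thiol chemistry can't rank two buffers that also differ in pH and salt, and only trying them reveals the answer. When measured in fixed E. coli, this probe gave more photons per frame in your Tris/MEA buffer than in PBS, with binding events lasting about as long. Precision improves from about 18 to 12 nm, although the evidence is limited and the cause unknown.

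So drop the washes and the PBS, which would probably make your DNA channel worse. Run dSTORM first, then PAINT with 500 pM probe in the same 100 mM Tris, 100 mM MEA, 10 mM NaCl, pH 8.0. One nearest-neighbour precision comparison between buffers on your single-label control will check the improvement.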